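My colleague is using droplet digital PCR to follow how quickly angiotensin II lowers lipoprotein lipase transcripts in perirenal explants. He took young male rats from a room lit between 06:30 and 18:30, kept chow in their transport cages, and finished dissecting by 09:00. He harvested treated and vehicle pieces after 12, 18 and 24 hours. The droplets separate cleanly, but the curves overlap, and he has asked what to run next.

Most people would first add replicates or extend the incubation. Neither addresses the likeliest weakness, which is the state of the fat when it left the animal. Precise counting cannot reveal a response that the tissue never made.

He was right to provide chow, since fasting can abolish suppression. However, even fed rats give fat that can ignore angiotensin II at lights-on or mid-dark, whereas it responds six or twelve hours into the light. The probable explanation is the daily rise in phospholipase C β4, which carries the signal. His dissections fell in an uncharacterized interval close to lights-on.

I recommend starting euthanasia at 12:30, with further animals following shortly afterward and food present throughout. He should pair vehicle and 1 µM hormone within each rat and hold preincubation constant. At each harvest, he should divide lipoprotein lipase copies by reference-gene copies, then divide the treated ratio by the vehicle ratio.

This timing is a default with modest support. Adding donors at 06:30 and comparing log fold changes between collection times would check it in his colony.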